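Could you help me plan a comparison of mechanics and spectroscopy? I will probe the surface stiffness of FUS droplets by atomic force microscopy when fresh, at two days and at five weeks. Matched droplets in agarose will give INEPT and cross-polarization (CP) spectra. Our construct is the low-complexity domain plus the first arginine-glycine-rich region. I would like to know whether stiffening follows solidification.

Fit CP and INEPT independently, because merging them into one solidification score could make old droplets look young. Your construct shows solid within hours of packing and spinning, but INEPT narrows and intensifies over weeks and can keep growing after CP stops.

This is not consistent across laboratories, so verify it with referenced integrals at your three ages, keeping settings fixed. Should INEPT increase, check the final rotor contents for cleavage on a peptide-resolving gel beside frozen starting material.

Plot stiffness against CP to answer your question, and give INEPT its own panel.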